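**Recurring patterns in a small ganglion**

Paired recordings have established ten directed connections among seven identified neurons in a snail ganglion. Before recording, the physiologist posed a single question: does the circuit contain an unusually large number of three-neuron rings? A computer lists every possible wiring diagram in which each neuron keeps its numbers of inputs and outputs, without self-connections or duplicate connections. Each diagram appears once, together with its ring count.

The right test depends on how the reference diagrams were obtained. For large networks, they are usually sampled by repeatedly switching edges. Each sample then descends from the one before, and a run may dwell among similar diagrams, understating the variation. Significance obtained that way must be reproduced across independently seeded runs.

Here the computer has listed every possibility. The reference distribution is exact, and running the program again would return the same list. Comparing seeds or estimating an effective sample size would add nothing, so the ordinary exact test applies.

1. Count the rings in the recorded circuit, using the same definition as for the listed diagrams. In particular, be consistent about whether a trio with additional connections qualifies.

2. Keep the raw count as the statistic, since the question concerns the number of rings. Their share of all connected trios would answer a different question.

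3. Let M be the total number of diagrams and b the number with at least the observed count. Calculate p = b/M. The observed circuit is already in the list, so there is no need to add one to the numerator and denominator as one does with random samples. No normal approximation is needed either.

4. Compare p with the chosen significance level. Only one pattern was proposed, so no correction for multiple candidates is required.

5. Divide the observed count by the mean over all diagrams. Report this fold enrichment with the count, M, the exact p-value and the constraints that defined the list.

A small p-value can be read in the usual way: few circuits with these numbers of inputs and outputs contain so many rings. A large one means that the count is compatible with those constraints alone, although so small a circuit offers limited power to detect an excess.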